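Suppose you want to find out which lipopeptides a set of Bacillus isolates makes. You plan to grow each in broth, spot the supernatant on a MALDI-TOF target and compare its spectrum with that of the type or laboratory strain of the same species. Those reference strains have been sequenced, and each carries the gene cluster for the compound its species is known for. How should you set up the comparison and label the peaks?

First, get a strain that has been shown chemically to make each compound, and grow it beside your cultures. That is your positive control, because a species name and a gene cluster do not guarantee a peak. The type strain B. licheniformis DSM 13 shows no lichenysin by MALDI-TOF, and B. pumilus DSM 27 shows no pumilacidin. Both have the clusters, which perhaps go unexpressed. B. subtilis 168 shows no surfactin because Sfp, the enzyme that activates its synthetases, is defective. Trust any of these as your example, and you could mislabel a peak or spend a week repairing a sound extraction.

Next, look in the right place. Surfactins and lichenysins appear both on the cells and in the broth, but pumilacidins turn up mainly in surface extracts. Supernatants commonly give peaks at m/z 883.4, 905.4 and 921.4 with or without any lipopeptide. Those belong to the siderophore bacillibactin.

At the bench, grow everything at 30°C in Landy or tryptic soy medium. At 24 and 72 hours, take cells and supernatant from the same flasks. Vortex a loop of cells for 15 minutes in 50 μl of 50% acetonitrile with 0.1% trifluoroacetic acid, and spin them down. Spot extract and supernatant separately with cyano-hydroxycinnamic acid, record m/z 400–3500 in positive reflector mode, and confirm each assignment by fragmentation.

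Now, when the producer gives the peaks and a reference strain does not, write "not detected under these conditions". Check that culture's species by protein fingerprinting before you think of discarding it.

So for your isolates, measure both fractions, label each strain from its own spectra, and give the job of positive control to the proven producer.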